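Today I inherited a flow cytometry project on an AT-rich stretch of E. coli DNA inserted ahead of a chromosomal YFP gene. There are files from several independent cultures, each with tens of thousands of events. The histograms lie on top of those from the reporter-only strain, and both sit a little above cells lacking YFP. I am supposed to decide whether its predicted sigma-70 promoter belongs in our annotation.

I can't decide from these files. The insert might suppress background YFP expression while adding a little of its own, giving overlapping histograms however many cells I count. I need the identical insert with each candidate −10 element disabled by an A-to-T change at −11. I'll run all the strains together and subtract that mutant's mean fluorescence from the intact insert's, treating cultures as replicates. If mutation reproducibly dims the cells, the fragment is active, even though it matches the reporter-only strain. Meanwhile, I'll annotate it as unresolved.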